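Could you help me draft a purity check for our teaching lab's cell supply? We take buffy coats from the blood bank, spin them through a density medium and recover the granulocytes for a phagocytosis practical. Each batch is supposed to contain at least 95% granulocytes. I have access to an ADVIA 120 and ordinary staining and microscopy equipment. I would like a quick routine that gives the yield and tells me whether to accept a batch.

Separated neutrophils have already lost some myeloperoxidase, the enzyme your ADVIA uses to identify them. Some will register as monocytes, so its differential could make you reject a good batch. Use the instrument's baso channel, which is unaffected, and multiply that total concentration by the suspension volume for your yield. Judge purity by counting 400 cells on a stained cytospin, counting more if the result is borderline. The baso polymorphonuclear fraction should roughly match your neutrophils plus eosinophils. Nobody has established a dependable misclassification rate, so compare slide and printout to see how your batches behave.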